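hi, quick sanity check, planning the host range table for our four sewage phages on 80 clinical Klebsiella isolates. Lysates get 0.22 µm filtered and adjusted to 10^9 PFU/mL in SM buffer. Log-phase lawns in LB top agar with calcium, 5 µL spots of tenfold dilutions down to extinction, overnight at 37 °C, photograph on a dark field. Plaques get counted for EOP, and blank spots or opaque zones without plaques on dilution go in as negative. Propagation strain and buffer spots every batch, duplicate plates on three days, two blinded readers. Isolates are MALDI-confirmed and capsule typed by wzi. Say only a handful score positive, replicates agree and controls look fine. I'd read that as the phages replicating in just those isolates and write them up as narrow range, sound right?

A handful of positives would be unsurprising for Klebsiella phages, which often depend on particular capsule types. What needs examining is whether an isolate could support replication and still score negative on every plate.

Several common errors are already excluded. Dilution to individual plaques separates productive infection from lysis from without, bacteriocins and capsule stripping by depolymerase. Inactive stocks would show up on the propagation strain, and calcium and log-phase lawns provide reasonable conditions for adsorption. Sensitivity is also good, since an undiluted spot delivers about five million PFU, enough to reveal very low plating efficiencies where plaques are able to form.

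The remaining gap is that a visible plaque requires more than progeny. The phage must spread and kill quickly enough to leave a hole before the lawn matures. Slow adsorption, a small burst, heavy mucoid growth or rapid overgrowth by resistant cells can prevent this despite real replication. Such behaviour would repeat across days and readers, and the propagation strain cannot reveal it because it is a host on which the phage already plaques well. Opaque zones are especially ambiguous, as they could represent enzyme activity alone or weak productive infection. Negatives sharing a wzi type with a positive isolate are also uncertain, although intracellular defences could readily explain them.

Hidden replication in a few isolates is plausible, whereas enough to turn a narrow range into a broad one is unlikely. The risk therefore falls mainly on the statement that the phages replicate in just those isolates, and much less on the table itself.

Run the screen as planned, but report the result as a narrow plaquing host range under these conditions, with negatives defined as no plaques detected. That reading can be held with high confidence. Before making any statement about replication, test the opaque-zone and capsule-matched negatives in broth at low multiplicity, titrating on the propagation strain to see whether phage numbers rise above the input, and limit that statement to the isolates tested.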